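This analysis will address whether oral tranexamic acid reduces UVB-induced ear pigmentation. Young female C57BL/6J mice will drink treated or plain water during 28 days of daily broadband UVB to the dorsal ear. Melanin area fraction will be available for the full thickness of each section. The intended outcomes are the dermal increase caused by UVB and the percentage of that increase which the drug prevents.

A matched, unirradiated, plain-water arm will define baseline. The ventral face cannot, since dorsal UVB lowers its dermal melanin below unirradiated values in these mice and would thereby inflate the increase to be prevented.

Each face and the two-face total will be compared with that arm, with dermal and epidermal scores kept separate. Using dorsal dermal means, the UVB increase is V − C, where V is irradiated plain-water mice and C is unirradiated mice. With T for irradiated drug-treated mice, we will report prevention on that face as 100 × (V − T)/(V − C).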